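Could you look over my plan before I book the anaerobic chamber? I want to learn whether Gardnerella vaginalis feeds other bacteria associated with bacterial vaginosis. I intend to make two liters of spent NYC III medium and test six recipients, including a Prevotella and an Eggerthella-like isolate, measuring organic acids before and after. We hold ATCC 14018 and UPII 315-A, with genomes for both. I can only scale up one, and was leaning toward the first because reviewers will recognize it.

Most people would reach for ATCC 14018 because it is the type strain, but your two liters would then lack donor formate, which the Eggerthella-like organism can consume. That strain secretes none detectably, and its pyruvate formate-lyase gene contains a premature stop. Plan around UPII 315-A, a producer like other Gardnerella, and verify your stock first.

1. Check that its genes for pyruvate formate-lyase, the activating enzyme, lactate dehydrogenase, phosphate acetyltransferase and acetate kinase are full length.
2. Assay three small 48-hour cultures, subtracting uninoculated NYC III. Scale up only once the target acids appear.
3. If formate is weak, try roughly 10 and 100 mM pyruvate, watching for growth inhibition.
4. Check its source with 1 mM sodium hypophosphite. Expect most formate production to disappear while growth changes little.
5. Give recipients about five days in sterile spent medium, comparing formate and pH with mock-inoculated tubes.
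6. Test any growth benefit separately by viable counts with and without 20 mM formate.

Few isolates have been characterized, so measure additional donors before generalizing your yields.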